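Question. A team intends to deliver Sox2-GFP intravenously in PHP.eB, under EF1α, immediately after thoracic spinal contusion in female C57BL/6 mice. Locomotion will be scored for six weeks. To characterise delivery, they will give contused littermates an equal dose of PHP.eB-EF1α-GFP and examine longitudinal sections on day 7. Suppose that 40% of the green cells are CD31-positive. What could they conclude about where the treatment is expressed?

Model answer. The cells are counted after one construct, while the claim concerns another. Sharing a vehicle and control elements does not guarantee sharing an expression pattern, because the gene carried can itself influence which cells end up labeled.

In mouse stroke, this capsid and promoter give roughly half endothelial labeling at one week with GFP alone, against about one cell in a hundred with the transcription factor NeuroD1. That difference is unexplained and rests on little evidence, so neither its size nor its direction can be assumed for Sox2 in spinal cord. It is grounds to suspect that 40% misrepresents the treatment, and that the team could wrongly credit any recovery to vascular Sox2.

They can conclude only that the reporter labels endothelium in injured cord. Locating the treatment requires the actual Sox2 construct in contused mice, at the intended dose, route and time, alongside injured and healthy reporter groups. They should sample on days 3 and 7 and at six weeks, co-staining GFP and Sox2 with endothelial, neuronal and glial markers. Because Sox2 may change cell identity, they should keep it in the vector and add independent lineage tracing.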